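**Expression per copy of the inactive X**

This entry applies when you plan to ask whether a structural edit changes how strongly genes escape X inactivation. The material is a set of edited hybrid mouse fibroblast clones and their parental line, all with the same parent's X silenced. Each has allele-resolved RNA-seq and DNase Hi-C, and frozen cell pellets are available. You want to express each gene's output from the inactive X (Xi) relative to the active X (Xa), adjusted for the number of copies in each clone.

Hi-C reads arise from ligation between nearby pieces of chromatin, either within a chromosome (cis) or between chromosomes (trans). In DNase Hi-C of these fibroblasts, cis pairs inflate the Xi, making total counts roughly 10–20% too high. Dividing expression by that inflated copy ratio understates escape.

1. Keep primary alignments with mapping quality of at least 30, remove duplicate pairs, and assign parental alleles. This limits mapping and amplification errors.
2. **Retain only trans pairs for the copy estimate.** This step matters most, because it brings cells with one Xi and one Xa within a few percent of 1.
3. Count read ends by chromosome and allele. Within each library, calculate Xi/Xa = [I(X)/A(X)] / [I(genome)/A(genome)], where I and A are counts from the parents supplying the Xi and Xa. This removes the general allelic preference.
4. Inspect every autosome's allelic ratio, since aneuploidy can move the denominator.
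5. Repeat with all pairs, and compare both values with genomic DNA from the pellets. An excess found only with all pairs points to cis bias. Where trans counts and DNA disagree, use the DNA.
6. Do not substitute division by the parental line for step 2. Edited clones can carry more inflation than their parent. If that difference comes from Xi folding, it could track your edit, and if it comes from clone or library properties, it could vary between preparations. Either could leave a false excess.
7. Confirm any apparent imbalance by karyotyping or X-paint FISH. If a clone has really gained or lost an X, trans counts may not measure the change accurately.

For clones whose trans and DNA ratios agree near 1, report the Xi/Xa expression ratio unadjusted. For a confirmed imbalance, divide it by the DNA copy ratio.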